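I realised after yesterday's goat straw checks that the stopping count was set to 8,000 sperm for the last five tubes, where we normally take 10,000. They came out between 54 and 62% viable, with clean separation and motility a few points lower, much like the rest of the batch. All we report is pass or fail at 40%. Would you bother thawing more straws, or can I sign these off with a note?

Sign them off with a note. At around 58% viable, the 95% counting uncertainty is about ±1.1 percentage points with 8,000 sperm, against ±1.0 with 10,000. Your lowest result is 14 points above the cutoff, so the shorter count has no bearing on the decision. The clean separation and matching motility give you no other reason to thaw more straws.

For the note, something like this would do: "Tubes [IDs] were acquired to 8,000 sperm events instead of the usual 10,000. Viability was 54 to 62% against a 40% pass limit. The effect on counting precision is negligible, and the results are accepted without retesting." If 10,000 is written into a controlled SOP, log it as a minor deviation with the same wording.

Before the next run, check that the stopping count is back at 10,000 in the saved template, so that it doesn't carry over.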